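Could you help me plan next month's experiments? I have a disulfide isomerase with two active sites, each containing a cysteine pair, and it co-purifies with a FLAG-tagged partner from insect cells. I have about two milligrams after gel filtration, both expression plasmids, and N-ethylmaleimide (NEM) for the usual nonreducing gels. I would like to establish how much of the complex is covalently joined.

A covalent band appears on these gels when the first cysteine of an active site has bonded to the partner and that bond survives denaturation. Survival is the weak point. The second, resolving cysteine can evade NEM and cut the bond as SDS opens the protein, even with NEM still present. Most of the linked material can vanish, so build your plan around removing that residue.

First, run your purified peak reduced and convert the band intensities to a molar ratio. That tells you how much partner is associated.

Second, give an aliquot 20 mM NEM for 10 minutes at room temperature, then 5 minutes at 95°C in nonreducing SDS buffer. Against an equally loaded reduced lane, compute 1 − (nonreduced monomer signal ÷ reduced monomer signal). Distrust a value well below the associated fraction, even if stronger or longer blocking reproduces it.

Third, and most important, replace the resolving cysteine with alanine, purify that complex and assay it beside wild type. A sharp gain points to that residue. Should the partner misfold, co-express a helper isomerase that doesn't co-purify.

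Fourth, do this for each site individually. Accept only a mutant complex that migrates like the original, since the wrong substitution can capture an unnatural adduct.

Fifth, remove the partner's candidate linking cysteine. A stable partner that no longer brings down the isomerase suggests that binding needs the disulfide.

Finally, present the wild-type number as a floor, with the ratio and mutant number beside it. The mutant might lock in a normally fleeting bond.

While cloning, you could try acid quenching followed by denaturing alkylation, or add SDS buffer with 50 mM NEM and heat at once. Neither is proven quantitative, so low values won't establish noncovalent binding. The evidence for this artifact comes from few complexes, and your mutant comparison will test whether it applies to yours.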